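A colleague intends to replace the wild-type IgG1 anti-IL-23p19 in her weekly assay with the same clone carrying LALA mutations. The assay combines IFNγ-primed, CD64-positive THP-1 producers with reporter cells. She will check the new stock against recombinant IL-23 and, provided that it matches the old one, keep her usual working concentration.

That check would pass an antibody that is about 5 to 20 times weaker than the original in her weekly assay. Losing Fcγ receptor binding costs potency with these producers present, while leaving premixed neutralization unchanged.

She should titrate both versions side by side, in co-culture and premixed with conditioned medium, using one reporter line and an isotype control. The dilutions must reach both plateaus, as neither soluble IC50 can be assumed to carry over. She should then set the new working concentration from the LALA co-culture curve.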